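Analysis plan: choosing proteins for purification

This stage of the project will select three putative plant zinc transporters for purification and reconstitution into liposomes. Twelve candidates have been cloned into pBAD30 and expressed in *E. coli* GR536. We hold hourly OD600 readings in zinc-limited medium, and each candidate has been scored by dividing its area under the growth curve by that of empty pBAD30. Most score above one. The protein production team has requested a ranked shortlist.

Every score has empty pBAD30 in GR536 as its denominator. This host harbours prophage ϕ80, and the intact vector promotes lysis that disruption of the cloning site reduces. Inactive candidates could therefore score above one, and we might purify three proteins that rescue nothing.

The baseline will be rebuilt before ranking.

1. We will compare plasmid-free GR536, empty pBAD30, and an inactive-transporter construct with and without sufficient metals. Because hourly sampling can miss lysis, we will take six-minute readings and examine linear plots below OD600 0.25.

2. Around any stall, we will count viable cells and titre supernatants on sensitive and Δ*fhuA* lawns. Plaques on the sensitive lawn alone would support ϕ80.

3. The inactive construct will become the denominator only if it grows like plasmid-free cells without collapsing.

4. All candidates will be rerun against it. Existing scores cannot be adjusted using phage titres.

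Only candidates with an advantage specific to zinc limitation will be ranked, even if fewer than three qualify. Liposome uptake measurements will then test transport itself.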